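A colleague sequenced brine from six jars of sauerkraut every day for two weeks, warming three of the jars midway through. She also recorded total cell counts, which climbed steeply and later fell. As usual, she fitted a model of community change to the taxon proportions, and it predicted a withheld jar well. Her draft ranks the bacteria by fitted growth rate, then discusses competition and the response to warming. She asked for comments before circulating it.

First compute the variance of the counts after dividing them by their grand mean. If it approaches or exceeds 1, withdraw the ranking. With such swings, log-ratio Lotka-Volterra growth rates can bear no relation to those from absolute abundances, however good the predictions. Competition terms survive reasonably, despite being the only ones load multiplies, and warming effects should survive best. This guidance comes from limited mouse evidence, so verify it in brine: ridge-fit both proportions and proportions times scaled counts, subtract the reference taxon's coefficients from the absolute fit, and correlate each coefficient class separately.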